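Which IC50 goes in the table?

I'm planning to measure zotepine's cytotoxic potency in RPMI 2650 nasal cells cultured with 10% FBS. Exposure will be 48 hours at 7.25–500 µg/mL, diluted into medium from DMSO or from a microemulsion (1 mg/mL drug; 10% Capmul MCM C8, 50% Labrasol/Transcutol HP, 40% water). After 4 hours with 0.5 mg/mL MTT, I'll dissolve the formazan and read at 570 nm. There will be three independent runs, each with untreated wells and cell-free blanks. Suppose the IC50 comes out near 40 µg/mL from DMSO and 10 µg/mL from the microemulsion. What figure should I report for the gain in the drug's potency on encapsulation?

Dividing 40 by 10 gives four, but let's see what else changes between those wells. The microemulsion holds only 1 mg/mL drug, so 10 µg/mL means 1% formulation in the medium. That brings about 0.1% Capmul and 0.5% Labrasol/Transcutol, roughly 6 mg/mL of excipients. At the top dose, half the well is formulation.

Could the carrier alone halve viability? Medium-chain glycerides and Labrasol disrupt membranes, and roughly milligram-per-millilitre levels for 48 hours are likely to be substantially toxic, even with serum. That could explain the entire shift. Nothing cancels it: untreated wells and cell-free blanks cannot show carrier toxicity, and the DMSO arm lacks these excipients. DMSO could contribute too, although a concentrated stock would keep it below 0.5% near its IC50.

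So we report no potency gain. We can tabulate 40 µg/mL for zotepine from DMSO and 10 µg/mL as the whole formulation's apparent IC50 in drug equivalents, probably driven largely by the carrier. We need drug-free microemulsion at every matching dilution, plus matched DMSO controls. If the blank curve overlaps the loaded one, the carrier explains the killing. Measuring a true gain would then require higher drug loading or a gentler carrier.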